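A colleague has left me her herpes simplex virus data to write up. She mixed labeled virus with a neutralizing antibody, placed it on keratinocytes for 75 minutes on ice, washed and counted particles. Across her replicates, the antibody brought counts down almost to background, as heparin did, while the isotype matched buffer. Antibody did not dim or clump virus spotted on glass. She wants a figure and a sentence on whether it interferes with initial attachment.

My first thought is to check what a cold assay can support. It becomes misleading when binding is unchanged and someone concludes that the inhibitor must act later. Tethering can survive while firmer attachment at 37°C suffers, and settling that requires warm particle counts with penetration scored separately.

Here, though, binding on ice has almost disappeared. The assay detected an effect on the very step it measures, and that is the step she asked about. The isotype argues against a nonspecific protein effect, and the glass control makes lost fluorescence or clumping unlikely. I have no need for a warm arm to answer her.

I'll do the ordinary analysis. I'll subtract the no-virus background, divide particles per cell by the isotype value within each replicate, and plot those ratios with their spread beside buffer and heparin.

My sentence will read, "The antibody strongly inhibited initial attachment to keratinocytes, measured as binding on ice." That makes no claim about whether it can also affect later steps, and the figure can go to her today.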